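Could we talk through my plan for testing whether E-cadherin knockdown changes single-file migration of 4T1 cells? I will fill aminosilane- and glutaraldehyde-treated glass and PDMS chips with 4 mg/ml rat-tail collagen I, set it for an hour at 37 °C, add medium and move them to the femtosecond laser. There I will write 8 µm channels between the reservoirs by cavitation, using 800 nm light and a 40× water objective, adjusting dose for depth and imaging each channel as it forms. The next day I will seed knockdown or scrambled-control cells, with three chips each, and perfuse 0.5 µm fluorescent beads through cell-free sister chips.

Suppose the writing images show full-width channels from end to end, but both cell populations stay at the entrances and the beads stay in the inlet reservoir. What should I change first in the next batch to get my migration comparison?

The beads are the most telling part of that result. Cells might stall at an 8 µm entrance because their nuclei resist squeezing or because 4T1 cells cling together, but neither explains why a 0.5 µm bead stops in a chip with no cells. Glutaraldehyde toxicity fails for the same reason. Assuming you had a pressure difference between the reservoirs, there is probably no open lumen by the second day.

Too little dose at depth, or a plug left at one end, would normally be my next thought. You adjusted for depth and saw full width from end to end, so both are less likely. But think about what those images show. During cavitation, a bubble pushes the fibrils aside and holds them there. An image taken then tells you how wide the bubble was, and little about what remains once the gas dissolves.

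Laser writing leaves a dependable hole when material is removed from a solid firm enough to keep its shape. Your gel is more than 99 percent water, much of the collagen is merely displaced, and it has had only an hour to set. It will look solid by then, but its fibrils may still be consolidating, and spontaneous crosslinks form slowly. I would expect such young walls to be at risk of creeping inward and knitting together, and each has only 4 µm to travel. The aminosilane and glutaraldehyde anchor the gel to the chip, but do nothing for a channel in its interior.

You could raise the dose or write wider, but the final width would be unpredictable, and you might lose single-file confinement. Pushing harder on the inlet could tear the gel. Chemical crosslinking might preserve the channels, though it would also change the stiffness and degradability your cells respond to, so it is a bigger first step than I would take.

So change the age of the gel at writing. Keep the filled chips under medium at 37 °C for about two days, then write as before. I am fairly confident that the channels are closing, and less sure that ageing alone will hold them open. For that reason, run the beads through a sister chip the day after writing, and seed only once they pass through a lumen of about the intended width.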